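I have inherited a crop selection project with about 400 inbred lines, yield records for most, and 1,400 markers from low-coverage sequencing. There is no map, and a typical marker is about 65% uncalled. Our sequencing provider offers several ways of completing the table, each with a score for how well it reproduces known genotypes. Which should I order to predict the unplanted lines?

Order both marker means and iterative random forest regression, run on all lines together without yields or rounding. Fit the same yield model to each, reusing one set of repeated cross-validation folds. Take the version whose predictions best track the withheld yields.

Do not choose by the provider's score. At 65% missing, median recovery R² may approach zero, yet this is where forests tend to outdo means most. Prediction combines all markers, so slight information at each may matter. The benefit varies and can be absent, which your folds will reveal.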